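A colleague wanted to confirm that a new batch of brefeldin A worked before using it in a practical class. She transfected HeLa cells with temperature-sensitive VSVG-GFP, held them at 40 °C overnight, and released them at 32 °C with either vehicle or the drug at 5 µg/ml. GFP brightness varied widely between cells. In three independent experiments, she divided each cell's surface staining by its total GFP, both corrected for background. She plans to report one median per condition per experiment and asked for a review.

Go ahead with the pooled medians. For each experiment, calculate R as the median transport with drug divided by the median with vehicle, report inhibition as 100 × (1 − R), and test log R against zero across the three experiments.

Pooling can mislead when a treatment removes only part of the cell's ER export capacity. After SEC23A knockdown, for example, the remaining SEC23B probably copes with modest amounts of cargo, so the defect appears mainly in the brightest cells. The dimmer majority then dominates the median, and transport has to be reported separately by expression level.

Here the treatment is brefeldin A at 5 µg/ml, a dose that essentially stops traffic from the ER through the Golgi in HeLa cells. An active batch leaves no spare capacity for lightly loaded cells to use, so dim and bright cells alike will fail to deliver VSVG. Expression classes would not change the verdict on the batch.

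She should keep healthy GFP-positive cells that lack surface staining, since those are what a working drug produces.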